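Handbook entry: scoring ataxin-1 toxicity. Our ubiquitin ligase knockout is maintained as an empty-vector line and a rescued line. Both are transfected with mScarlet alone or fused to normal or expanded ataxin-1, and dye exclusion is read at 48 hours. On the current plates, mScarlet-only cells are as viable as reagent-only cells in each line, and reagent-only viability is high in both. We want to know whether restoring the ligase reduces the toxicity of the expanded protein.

1. Look at how the tag performed. Dividing by it misleads when a line with impaired proteostasis dies from expression alone, because the reduced denominator conceals that line's sensitivity. Here mScarlet matches the reagent wells in both of the derivatives being assayed, so the usual tag normalisation is sound.

2. Gate on mScarlet-positive cells and record the fraction excluding dye. This compares cells that have all taken up and expressed DNA, which is the advantage of a tag reference.

3. Calculate V(fusion) / V(mScarlet) for each ataxin-1 variant within each line and experiment. Keeping the variants separate lets you see any harm from the normal protein.

4. Compare the expanded protein's score between lines across independent experiments. A higher score in the rescue supports protection. Matching scores can be read as no detectable protection, since neither denominator is depressed.

5. Compare expanded with normal ataxin-1, because only a difference between them attributes toxicity to the expansion.

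6. Report the tag-normalised figure, noting in the legend that the tag was tolerated. These plates need no further correction.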